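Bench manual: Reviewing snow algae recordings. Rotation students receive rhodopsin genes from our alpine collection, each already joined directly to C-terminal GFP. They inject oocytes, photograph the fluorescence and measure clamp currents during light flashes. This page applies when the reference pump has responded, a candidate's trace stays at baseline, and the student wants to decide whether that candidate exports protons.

1. Withhold judgment. Attaching GFP, or just an epitope, can extinguish a functional rhodopsin's current.
2. Restore the native C terminus to reveal tag interference.
3. In parallel, give the fusion a leader, the first 105 residues of rat gastric H+/K+-ATPase β-subunit, and insert the Kir2.1 Golgi trafficking signal just before GFP. Removing tags alone may leave too little protein at the surface.
4. Run all three with the reference, using one frog's oocytes, since this rescue's generality is unproven.
5. Send persistently silent candidates, untagged, for independent testing, because oocytes can miss activity.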